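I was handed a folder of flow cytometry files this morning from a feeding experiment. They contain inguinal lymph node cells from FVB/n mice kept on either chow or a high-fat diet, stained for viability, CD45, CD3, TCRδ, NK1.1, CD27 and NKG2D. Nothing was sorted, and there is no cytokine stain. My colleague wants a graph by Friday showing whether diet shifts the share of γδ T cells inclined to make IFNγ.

A quick graph of percent NK1.1⁺ could present a rise in IL-17-biased cells as a rise in IFNγ potential. I learned that marker in C57BL/6J, where it tracks the CD27⁺ subset. In FVB/n nodes, as in their lungs, it sits higher on the CD27⁻, IL-17-biased side. NKG2D won't rescue me, because it prefers that side in either strain.

What I need for each mouse is 100 × CD27⁺ γδ events ÷ all γδ events, counted among live CD45⁺ CD3⁺ singlets. I'll ask for the CD27 fluorescence-minus-one file to position the line. NK1.1 stays out of the numerator's definition, since demanding it would drop cells I mean to count.

The strain difference rests on little data, so I'll look at NK1.1 versus CD27 under each diet. I'll also label the axis "CD27⁺", because some CD27⁻ cells express Ifng too. Before we claim anything about function, I want fresh node cells stimulated for three hours with PMA, ionomycin and brefeldin A, then stained for IFNγ and IL-17A.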